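Seeing Chlamydia stall in tryptophan-free medium, you might conclude that any starvation response still missing does not exist. Yet one gene loses the far end of its transcript only under harsher treatment, probably because that response requires a deeper shortage.

Similarly, gentle pressure gradients usually slow contractions in short pieces of rat lymph vessel, but seldom in healthy long ones, where flow probably drags too weakly on the wall. Both tests suit an easily triggered response and miss another.

**Exercise**

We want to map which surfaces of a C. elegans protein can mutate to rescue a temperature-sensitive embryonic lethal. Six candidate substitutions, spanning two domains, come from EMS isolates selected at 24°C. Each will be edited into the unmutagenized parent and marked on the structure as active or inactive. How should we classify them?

**Solution**

A single cutoff inherited from strong performers turns lesser effects into zeros. The isolates, like the short vessels, clear it. The edited worms may not, probably because they lack helper variants selected with the candidate, and the map would lose real sites.

Unlike the opening cases, this one calls for gentler treatment: a suppressor nearly inactive at the screening temperature can rescue clearly half a degree lower. Find where parental survivors first appear, starting with 24, 23.5 and 23°C, and fix the series before scoring edits. At each temperature, compare hatched over laid embryos for parent, isolates and edited lines. Mark substitutions that rescue only below 24°C as partial suppressors.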